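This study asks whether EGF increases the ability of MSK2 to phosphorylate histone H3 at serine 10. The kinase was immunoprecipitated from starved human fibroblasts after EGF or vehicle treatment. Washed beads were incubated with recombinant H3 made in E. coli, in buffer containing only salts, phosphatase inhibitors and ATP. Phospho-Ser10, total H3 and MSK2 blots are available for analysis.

Many H3S10ph antibodies lose binding when neighboring lysine 9 is dimethylated. This matters for the fibroblasts' own histones, where the EGF response can fall on dimethylated tails and require an H3K9me2S10ph probe. Our substrate, however, is bacterially expressed and unmethylated, and the reaction contains no methyl donor. The conventional antibody will therefore provide the primary readout.

1. We will quantify background-subtracted bands within each antibody's linear range, at a reaction time when product is still accumulating steadily.
2. We will divide phospho-Ser10 by total H3, then by recovered MSK2.
3. We will express each value relative to the mean vehicle value and compare log-transformed values, treating independent cultures as replicates.
4. We will use control IgG beads and reactions without ATP to assess background.

A flat result with working controls will be read as no detectable change in activity. Reports on the dual mark in cells are mixed, so any extension to endogenous histones will begin by comparing both antibodies after peptide validation.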